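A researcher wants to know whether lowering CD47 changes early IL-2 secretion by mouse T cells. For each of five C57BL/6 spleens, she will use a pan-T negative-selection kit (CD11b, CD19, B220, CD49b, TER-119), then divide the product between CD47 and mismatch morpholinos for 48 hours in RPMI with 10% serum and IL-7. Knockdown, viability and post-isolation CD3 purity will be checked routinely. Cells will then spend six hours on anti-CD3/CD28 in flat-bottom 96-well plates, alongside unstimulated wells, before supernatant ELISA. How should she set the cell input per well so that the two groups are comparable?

The quantity to match is the number of living T cells at the start of stimulation, because IL-2 in the supernatant depends on both how many cells are present and how much each secretes. An equal split two days earlier does not guarantee this. IL-7 supports resting T cells with little division, but morpholino exposure or reduced CD47 could alter survival. Counting after the 48 hours absorbs any such difference.

Next comes whether a viable count really represents T cells. CD47 restrains phagocytosis through SIRPα, so contaminating macrophages could in principle remove knockdown cells after plating. However, the CD11b antibody depletes most monocytes, macrophages and SIRPα-rich dendritic cells. A few CD11b-low phagocytes may escape, but both arms come from the same isolate, whose CD3 purity is already checked, and so few are unlikely to clear an appreciable fraction in six hours. Further sorting would add handling for little gain.

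Numbers could also drift during stimulation, but six hours is well short of a resting T cell's first division, and activation-induced death mainly affects previously activated cells. An endpoint normalisation is therefore unnecessary. Finally, CD47 influences integrin-mediated adhesion, which might change contact with the antibody. In flat-bottom wells, both groups settle onto the same surface at the same density, and any difference in spreading caused by knockdown belongs to the effect being measured.

She should therefore harvest both arms identically at 48 hours, wash them into fresh medium, and count live cells as part of her planned viability check. Each stimulated and unstimulated well should receive the same number, for example 100,000 viable cells in 200 µL, which means adjusting every suspension to 500,000 per mL. IL-2 concentrations can then be compared directly between knockdown and mismatch within each spleen, averaging replicate wells to give five biological pairs. This ordinary approach is very likely to make the groups comparable, and it needs nothing beyond the checks she has already planned.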